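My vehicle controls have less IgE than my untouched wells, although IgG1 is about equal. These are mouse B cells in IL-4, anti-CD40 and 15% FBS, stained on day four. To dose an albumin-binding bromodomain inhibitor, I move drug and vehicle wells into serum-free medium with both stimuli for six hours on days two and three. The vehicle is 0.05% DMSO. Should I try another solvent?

Suspect the missing serum first. FBS provides glucocorticoids that support IgE switching, and two six-hour breaks reduce IgE while leaving IgG1 nearly intact. Add 100 ng/mL corticosterone or dexamethasone during both breaks. Neither brings in protein to bind your inhibitor.

Using cells from the same mouse, compare continuous serum, plain breaks, and breaks with several steroid doses, matching DMSO and washes. Keep the dose that returns IgE to the continuous-serum level without exceeding it, and give that dose to drug and vehicle wells alike.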